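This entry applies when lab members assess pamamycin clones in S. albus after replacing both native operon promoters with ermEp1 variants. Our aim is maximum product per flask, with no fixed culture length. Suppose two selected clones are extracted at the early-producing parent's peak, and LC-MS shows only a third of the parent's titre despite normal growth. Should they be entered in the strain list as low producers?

1. Withhold that label, because these swaps can make production start later and continue longer. This unexplained pattern rests on few clones, so test yours.

2. Grow both clones and the parent in triplicate, matching inocula so that timing is comparable.

3. Measure congeners and biomass every 12 h through 96 h, adding 18 h to narrow down onset. Extend rising cultures, since stopping early understates yield.

4. If timing differs, first try separate harvests. Record a clone as low only if its best titre falls below the parent's best.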